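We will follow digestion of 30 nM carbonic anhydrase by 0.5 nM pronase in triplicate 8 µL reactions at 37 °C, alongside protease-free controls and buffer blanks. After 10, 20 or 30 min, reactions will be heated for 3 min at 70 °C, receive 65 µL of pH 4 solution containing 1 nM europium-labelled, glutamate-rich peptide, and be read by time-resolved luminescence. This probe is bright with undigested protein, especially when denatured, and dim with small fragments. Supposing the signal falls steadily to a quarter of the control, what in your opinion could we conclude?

You could conclude that pronase progressively digests carbonic anhydrase into fragments that support little probe luminescence. The protease-free controls account for changes caused by incubation and heating alone, and the blanks establish the signal floor.

Heated pronase could itself bind the probe, but there is only one protease molecule per 60 substrate molecules, and they are broadly similar in size. With comparable binding, it would contribute roughly 2% of the control signal. That contribution would also raise the reading, so it could not create the decline. The result therefore indicates substantial digestion within 30 minutes, although 75% less signal need not mean that exactly 75% of the molecules were cleaved.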